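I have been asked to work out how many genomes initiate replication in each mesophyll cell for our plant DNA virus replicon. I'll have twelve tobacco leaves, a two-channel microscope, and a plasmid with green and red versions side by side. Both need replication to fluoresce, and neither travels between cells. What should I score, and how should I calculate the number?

I have two variants that it would be convenient to treat as interchangeable. But if I write a sameness into a model and it isn't true, some other parameter must account for the difference. Neutron work on surface films has this difficulty. Samples with different hydrogen isotopes are assigned one structure, although their underlying layers can differ, possibly through altered assembly, and forcing agreement can deform the rest of the fit.

For me, the imposed sameness would be equal founding, and founder number would suffer. When one colour is scarce, few cells get both, just as when founders are few. I would describe a narrower bottleneck than really exists.

Sitting side by side gets the replicons delivered equally, but green can still make up only 13–32% of founders. Nobody knows why, so I need my own share, which doubles alone won't give me.

I'll score green-only (G), red-only (R) and double (B) cells per leaf, then calculate ln(1 + B/R) for green and ln(1 + B/G) for red. Imaginary counts of 100, 500 and 400 would give 0.59 plus 1.61, or 2.2 founders, with 27% green. I'll keep scoring until the rarer single-colour class is well represented, because it limits my precision.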